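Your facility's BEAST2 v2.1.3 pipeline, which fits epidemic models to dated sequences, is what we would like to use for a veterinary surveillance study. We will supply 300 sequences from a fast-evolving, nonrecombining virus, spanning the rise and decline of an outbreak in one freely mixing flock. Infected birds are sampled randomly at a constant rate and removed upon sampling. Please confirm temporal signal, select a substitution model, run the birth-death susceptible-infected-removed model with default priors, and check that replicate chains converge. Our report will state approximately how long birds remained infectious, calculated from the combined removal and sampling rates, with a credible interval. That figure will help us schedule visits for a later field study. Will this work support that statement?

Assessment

How long a bird remained infectious is, in this model, the reciprocal of the total rate at which birds left the infectious pool. Can dated sequences determine that total? With constant rates, transmission, removal and sampling can trade off against one another, because the tree reveals only certain combinations of them. Here, however, the samples span both rise and decline. Transmission slows as susceptible birds run out, while removal and sampling stay constant. Net growth is transmission minus total loss, so as new branching dwindles, the decline increasingly reflects the loss rate itself. The sum should be better determined than its separate parts.

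Could the default priors dictate the answer? They do pull on weakly informed quantities, particularly the susceptible population size and sampling proportion, and the model only approximates the epidemic trajectory. I would hesitate if the report were estimating flock size. But it needs only an approximate duration, and 300 dated sequences across the whole outbreak supply considerable information about timing. Findings vary between labs, however, on whether default priors skew population size while sparing the removal and sampling rates. The credible interval will carry the remaining uncertainty within the model.

Does sampling alter what is being measured? Yes, removing a sampled bird cuts its infectious period short. That matches the model's assumption, though, and combining the two rates gives the time birds actually remained infectious in this flock, which is what the report proposes to state.

Might the tree's shape or timescale mislead? Recombination would blend different histories, separate subgroups would distort branching, and bursts of sampling could imitate epidemic change. A nonrecombining virus in one freely mixing flock, sampled randomly at a constant rate, avoids those problems. Fast evolution should provide a usable clock, and both temporal signal and agreement between chains will be checked.

I am fairly sure this work will support an approximate infectious duration with a credible interval, at the precision needed for scheduling field visits. The analysis can proceed as proposed.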